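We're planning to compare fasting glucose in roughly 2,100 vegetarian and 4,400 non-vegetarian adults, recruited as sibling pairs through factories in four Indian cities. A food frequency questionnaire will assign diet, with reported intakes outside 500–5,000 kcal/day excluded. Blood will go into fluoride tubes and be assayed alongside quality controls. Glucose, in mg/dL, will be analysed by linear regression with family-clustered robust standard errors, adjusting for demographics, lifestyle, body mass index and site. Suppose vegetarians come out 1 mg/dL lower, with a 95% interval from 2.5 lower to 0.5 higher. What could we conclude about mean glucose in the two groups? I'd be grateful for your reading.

The glucose starts in the circulation of a fasting participant and passes into a tube, where blood cells continue converting some to lactate. Fluoride takes an hour or more to stop this fully, so roughly 5 to 10 mg/dL can disappear if separation is delayed. To shift the comparison by 1 mg/dL, however, that loss would need to differ by about 10 to 20% between diet groups. With common handling within each site, and site in the model, there is little reason for that. Centrifugation then leaves the cells behind, and the plasma glucose enters an assay whose calibration is shared by both groups and monitored by the controls.

The readings next enter the regression, carrying a long right tail from people with diabetes. That skew could undermine an interval in a small sample, but with 2,100 and 4,400 participants, the estimated mean difference will be very nearly normally distributed. Even one vegetarian at 400 mg/dL moves that group's mean by only about 0.15 mg/dL. The robust errors accommodate unequal variance and sibling resemblance, and untransformed values directly address the question about arithmetic means.

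The result therefore stands as showing no clear difference in adjusted mean fasting glucose. The best estimate is 1 mg/dL lower in vegetarians, with values from 2.5 lower to 0.5 higher compatible with the data. This does not establish exact equality, but it argues against any substantial average difference in this population at comparable body mass index and lifestyle.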